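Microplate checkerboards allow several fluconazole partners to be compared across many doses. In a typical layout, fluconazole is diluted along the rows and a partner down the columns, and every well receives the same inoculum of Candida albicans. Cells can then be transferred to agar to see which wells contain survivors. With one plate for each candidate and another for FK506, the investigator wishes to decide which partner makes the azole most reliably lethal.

It is customary to sample after one day and favour the plate yielding the most blank spots. This rewards temporary killing. With calcineurin inhibitors such as FK506 or cyclosporin A, survivors too sparse to appear in a spot can repopulate a well by day three. Another partner may look identical early and permit no recovery.

Incubate the matrix for 72 h, including untreated and single-drug wells. Resuspend each well, spot 2 µl onto drug-free agar and read after 24–48 h. Because one colony per spot represents about 500 CFU/ml, blank spots provide only a shortlist.

Repeat shortlisted doses in larger replicate cultures starting at 10⁵ CFU/ml. Plate washed cells at the start and daily, including dilutions and 100 µl undiluted. Order partners by log₁₀(initial count/72 h count), regarding three logs as fungicidal and undetectable cultures as tied. Record early killing and any rise from the minimum separately.

Late recovery has been examined in few strains and media. Spotting duplicate plates at 24 and 72 h helps reveal it locally.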